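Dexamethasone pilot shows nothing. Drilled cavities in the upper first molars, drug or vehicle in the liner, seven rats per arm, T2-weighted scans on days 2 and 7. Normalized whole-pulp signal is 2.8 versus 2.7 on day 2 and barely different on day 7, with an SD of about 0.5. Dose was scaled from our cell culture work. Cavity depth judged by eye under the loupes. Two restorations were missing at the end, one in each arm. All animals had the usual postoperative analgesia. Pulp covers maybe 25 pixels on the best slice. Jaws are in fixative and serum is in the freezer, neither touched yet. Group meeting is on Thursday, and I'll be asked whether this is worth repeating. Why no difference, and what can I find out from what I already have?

My best bet is that the pilot was too insensitive to show an effect. With seven per arm, your difference of 0.1 has a 95% confidence interval of about ±0.6, and you had 80% power only for a difference near 0.8.

These are the likely contributors, in order:

- Whole-pulp signal dilutes the response. Inflammation under a cavity may occupy only a few of your 25 pixels.
- The injury was too mild or variable. Remaining dentin thickness governs both inflammation and drug penetration.
- Too little drug arrived. A culture dose doesn't account for retention in the liner or diffusion through dentin.
- The analgesic reduced inflammation in both arms. This is plausible with meloxicam or carprofen, and much less so with buprenorphine.

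Before Thursday, compare drilled teeth with undrilled molars in the vehicle scans, ideally untouched first molars. This is your most useful check, because if drilling didn't change the signal, there was nothing visible for the drug to reduce. Then remeasure blind, using a small region under the cavity, and plot each rat, with and without the two lost restorations. Use the same site in undrilled teeth as your reference, since healthy pulp horns in young rats are already bright and can pass for inflammation. Check the analgesia records, and try to get micro-CT of the jaws so you can plot signal against remaining dentin. Do that before decalcifying.

Histology is the deciding test, but EDTA decalcification takes about three to four weeks. Move the jaws to 70% ethanol once fixed if they must wait, since prolonged fixation harms immunostaining. Score H&E sections blind, adding myeloperoxidase or CD68. Less inflammation with drug means MRI missed the effect, quiet pulps in both arms suggest a weak or resolved injury, and equal inflammation points to dose or delivery. Leave the serum frozen, since such a small lesion is unlikely to shift circulating cytokines.

On Thursday, I'd call it inconclusive and make a repeat conditional on histology. That repeat would need controlled cavity depth, undrilled controls, a liner release test, two or three doses and tissue collected on day 2. Detecting a difference of 0.5 takes about 17 rats per arm.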